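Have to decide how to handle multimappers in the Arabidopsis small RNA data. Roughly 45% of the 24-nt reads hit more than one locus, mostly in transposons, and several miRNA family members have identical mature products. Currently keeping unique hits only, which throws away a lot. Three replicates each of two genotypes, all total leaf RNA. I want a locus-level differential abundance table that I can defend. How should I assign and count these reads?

I'll use ShortStack to place multimappers according to local unique-read density, then test locus counts in DESeq2. Each read gets counted once, and most of the discarded signal comes back.

1. I'll trim adapters, keep 18 to 26 nt reads and remove rRNA, tRNA and organellar matches.
2. I'll align all six libraries to TAIR10 with --mmap u, recording the version, mismatch policy and multimapping limit.
3. I'll define one locus set from the pooled alignments, starting at about 1 read per million, and annotate it against miRBase and TAIR10 transposons.
4. I'll test raw counts at 5% FDR, requiring ten reads in at least three libraries and separating 21/22-nt from 24-nt loci.
5. Identical mature miRNAs get one row per sequence, since those reads can't identify their source gene. Distinct star reads or precursor RT-qPCR can help resolve paralogues.

Normalisation needs a look before I trust the results. If one genotype loses 24-nt siRNAs globally, default size factors will mask the loss, so I'll check length distributions and use stable miRNAs as the reference if necessary.

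To make the table defensible, I'll include each locus's uniquely mapped fraction and its fold change from my existing unique-only approach. Agreement supports a locus-specific claim. Where there are almost no unique reads, I'll report by transposon family instead.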